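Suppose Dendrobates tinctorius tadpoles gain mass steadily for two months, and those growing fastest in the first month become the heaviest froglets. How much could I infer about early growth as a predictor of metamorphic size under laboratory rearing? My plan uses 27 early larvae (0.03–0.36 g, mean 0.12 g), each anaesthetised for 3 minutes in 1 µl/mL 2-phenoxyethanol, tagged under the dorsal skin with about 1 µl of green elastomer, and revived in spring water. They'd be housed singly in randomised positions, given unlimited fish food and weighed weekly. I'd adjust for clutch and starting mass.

The comparison is between faster and slower growers, so the first question is whether identical tagging really affects them equally. One microlitre of elastomer weighs roughly 1 mg, about 3% of the smallest larva and 0.3% of the largest. That fixed mass cancels from absolute gain if both weighings follow tagging, and it barely distorts proportional growth. A setback from anaesthesia or injection might fall harder on small larvae, but to create the relationship it would have to persist for weeks and vary beyond what starting mass explains. Steady gains make that unlikely.

A twelvefold range in starting mass also suggests differences in age, so the first month will not cover exactly the same developmental interval in every animal. Adjusting for starting mass and clutch should absorb much of this, provided the size relationship is modelled sensibly, for example on a log scale. Remaining age differences would matter most if some larvae were already approaching their growth plateau, which two months of steady gain argues against.

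Finally, early gain is itself part of later mass, so some positive association is natural. That limits a causal interpretation but does not undermine prediction. Slow starters could have caught up by growing for longer, and mass loss during metamorphosis could have reshuffled the ranking. Because froglet mass is measured separately, it shares no weighing error with early growth, although it should be taken at a common stage such as complete tail resorption.

The result would support first-month growth as a positive predictor of metamorphic mass in singly housed, freely fed tadpoles, adding information beyond clutch and starting mass if the adjusted slope holds. With 27 animals, its strength would be approximate: a correlation of 0.6 would have a 95% interval of roughly 0.3–0.8. It would not establish that experimentally accelerating growth produces larger froglets, or that the relationship holds under competition or food shortage.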